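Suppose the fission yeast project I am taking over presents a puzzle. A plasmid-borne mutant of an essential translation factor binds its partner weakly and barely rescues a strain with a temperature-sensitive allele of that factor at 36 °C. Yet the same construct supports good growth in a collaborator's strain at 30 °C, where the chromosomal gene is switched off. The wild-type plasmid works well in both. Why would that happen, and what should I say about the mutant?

This pattern is known in budding yeast, where a weak binder can grow poorly in a temperature-sensitive host and well after the resident protein is depleted. The evidence is thin and qualitative, and concerns a strongly expressed, truncated foreign eRF3. Results also differ between labs. In fission yeast, I should treat it as a risk to test.

The cause is unsettled. An inactivated protein can still be present, and if it holds on to a scarce partner, it would displace weak binders more than strong ones. Alternatively, my mutant may be heat-sensitive. My two strains differ in both temperature and resident protein, so comparing them at one temperature matters most.

1. I will obtain the shut-off strain and confirm by blot that its resident protein is gone under assay conditions, using a tag or size difference to distinguish it from the plasmid product.
2. I will give both hosts the mutant, wild type, empty vector and a partly defective mutant that binds normally. That last control shows whether any impaired protein does better in the second host.
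3. I will spot matched dilutions of both sets at 36 °C, and plate the depleted set at 30 °C too.
4. If only the weak binder recovers at 36 °C, I will add back the temperature-sensitive protein. A return to poor growth would support competition.
5. If the factor assembles with itself, I will also recheck mutants that score well, since resident protein can hide defects, apparently through mixed assemblies. Plasmid shuffling in a deletion strain is the first thing I would try.

If the mutant recovers only at 30 °C, I will report it as heat-sensitive. If the hosts agree at 36 °C, the original score stands for that temperature. If they disagree there, I will judge the mutant in the host that lacks the resident protein.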